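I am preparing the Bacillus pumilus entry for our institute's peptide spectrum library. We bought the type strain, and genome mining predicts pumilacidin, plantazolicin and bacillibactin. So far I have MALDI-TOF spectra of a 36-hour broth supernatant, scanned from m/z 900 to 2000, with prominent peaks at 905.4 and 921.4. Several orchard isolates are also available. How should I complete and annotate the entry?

List only what you measure in this strain. The B. pumilus type strain can show no pumilacidin despite having the cluster, so your three predictions remain candidates.

First, obtain a confirmed pumilacidin producer. Culture it beside the type strain and orchard isolates on LB, tryptic soy and glucose–glutamate media, with several harvests from 8 to 72 hours.

Next, add cell-surface extracts, made with 50% acetonitrile and 0.1% trifluoroacetic acid. Pumilacidins mostly stay on cells, so your supernatant cannot settle their absence. Search these extracts for a 14 Da ladder around 1050–1150 and for plantazolicin near 1336.5.

Widen the scan to 800–3500, using cyano-hydroxycinnamic acid and positive reflector mode. Your present peaks fit sodium and potassium adducts of bacillibactin, whose protonated ion lies at 883.4. It is too widespread to identify a species. Verify each label against blanks and fragment spectra.

If the producer shows the ladder and the type strain never does, confirm the latter's identity by protein fingerprinting and enter "not detected under these conditions." Give each orchard isolate its own record.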